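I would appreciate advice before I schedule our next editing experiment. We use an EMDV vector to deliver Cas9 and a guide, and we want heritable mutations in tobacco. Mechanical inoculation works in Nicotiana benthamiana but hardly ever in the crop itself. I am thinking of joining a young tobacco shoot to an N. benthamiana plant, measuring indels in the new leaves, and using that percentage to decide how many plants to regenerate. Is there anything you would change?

I would turn the graft upside down, with tobacco supplying the roots and N. benthamiana on top. Your arrangement follows the reasonable idea that virus travels with sugar into growing shoots. Even so, tobacco tends to be edited about three times as heavily when it is the rootstock. Fuller infection is the likely explanation, though it is unproven and the data are sparse. You can keep a few of your original grafts for comparison.

Work in insect-proof containment and start with uninfected partners. Preserve some tobacco leaves and buds, give the cleft graft a week to knit, and only then apply infected sap to two scion leaves. Around five weeks afterward, take young symptomatic leaves from the tobacco side shoots and culture those with the most indels.

I would also double your regeneration estimate and add spares. Uninfected cells seem to have an advantage in culture, so leaves at 70% predict only about one edited plant in three. Keep edited plants even if they test positive for virus, self them, and screen the offspring for both the mutation and virus loss.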